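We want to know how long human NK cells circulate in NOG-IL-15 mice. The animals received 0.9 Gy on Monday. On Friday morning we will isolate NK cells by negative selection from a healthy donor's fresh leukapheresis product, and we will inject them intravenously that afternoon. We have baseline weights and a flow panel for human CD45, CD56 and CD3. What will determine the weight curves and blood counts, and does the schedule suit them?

Begin with what produces each measurement. Weight over the first two days reflects irradiation, handling and whatever the injected cells release on arrival. Blood counts weeks later reflect how well the host's human IL-15 sustains those cells.

What the cells release depends on their history. NK cells grown on feeders with IL-15 and IL-21 until harvest arrive highly activated. In irradiated IL-15 transgenic mice, they can raise plasma IFN-γ and cause weight loss within 24–48 hours, severely with some donors. Since washing leaves that activation intact, such cultures should spend their final two to four days without cytokines.

Your cells, however, go from donor to mouse in one day and never meet feeders or added cytokines. There is no culture-driven activation to subside, so days in cytokine-free medium would only cost you cells.

It follows that Friday's schedule is right. Check purity and viability, wash the cells and inject them. Weigh the mice daily under your approved humane endpoints, and plot human CD45⁺CD56⁺CD3⁻ cells per microliter of blood each week.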